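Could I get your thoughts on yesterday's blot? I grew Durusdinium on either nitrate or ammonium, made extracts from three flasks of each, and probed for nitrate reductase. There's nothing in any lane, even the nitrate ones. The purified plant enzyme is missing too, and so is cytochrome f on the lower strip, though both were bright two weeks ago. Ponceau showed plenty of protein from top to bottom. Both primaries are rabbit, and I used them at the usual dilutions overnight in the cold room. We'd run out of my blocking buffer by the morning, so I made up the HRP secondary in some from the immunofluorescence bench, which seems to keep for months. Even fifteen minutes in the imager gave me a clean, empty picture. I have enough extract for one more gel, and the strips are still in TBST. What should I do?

The borrowed buffer almost certainly contains sodium azide, which would explain its shelf life and which inhibits HRP. Check the label or ask its owner, and save your extract, because the primaries should still be bound.

Wash the strips three times for ten minutes in TBST, then incubate for an hour with fresh secondary in freshly made 5% milk in TBST. Wash again and image, starting with short exposures.

Meanwhile, add 1 µl of secondary stock to a little mixed ECL in the dark. It should glow blue. If it doesn't, repeat with borrowed ECL to learn whether the substrate or secondary has died. If it glows but the controls stay blank, confirm that the secondary is anti-rabbit, then reprobe the same strips with fresh primaries.

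If only the controls return, the enzyme may just be scarce, as it can be in Symbiodiniaceae grown steadily on nitrate. Try four days without nitrogen, then 500 µM nitrate for three to six hours in the light.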